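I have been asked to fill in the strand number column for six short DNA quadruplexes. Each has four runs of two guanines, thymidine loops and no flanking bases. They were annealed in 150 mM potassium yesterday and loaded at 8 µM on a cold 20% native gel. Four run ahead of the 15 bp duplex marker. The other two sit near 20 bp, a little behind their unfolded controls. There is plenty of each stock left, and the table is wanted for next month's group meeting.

Writing "four monomers, two dimers" could give two of these molecules a strand they do not have. Loop topology alone can put a monomer behind its unfolded strand. Baskets outrun 10 bp and clockwise chairs just beat 15 bp, but anticlockwise chairs lag among the multimers. I need evidence that does not depend on mobility.

First I will leave the samples in the cold for about two weeks, then rerun them beside lithium controls, remembering that these slightly outrun unfolded DNA in potassium.

The imino NMR spectra matter most. A two-tetrad monomer gives eight peaks with several above 12.0 ppm, while multimers lie mostly below 11.7 ppm, with at most about two higher. A symmetric dimer also gives eight, so I must read the shifts. After transfer into D2O, a monomer's signals should vanish at once, whereas buried multimer tetrads keep some overnight.

Next I will dilute DNA tenfold and, separately, potassium tenfold, which often works better. Peaks that gain relative intensity belong to monomers. Since [dimer]/[monomer] = K × [free monomer], where K is the association constant, a dimer seen at 400 µM may be negligible in my 8 µM lanes.

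I will also heat and cool near 8 µM at 0.2°C per minute, reading 295 nm. Hysteresis would point to multimers, and matching curves would support a monomer without proving it.

For the fold, a shallow circular dichroism trough at 265 nm suggests a chair, and a deep one with very fast migration suggests a basket, subject to two-dimensional NMR. I will check the loops too. Single-nucleotide loops favour multimers, while lengths of 3-2-3 or 3-2-4 suggest the slow chair, though few assignments support that pattern.

Each entry will carry its concentration and evidence. Where I have only the slow band, I will write "unassigned".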